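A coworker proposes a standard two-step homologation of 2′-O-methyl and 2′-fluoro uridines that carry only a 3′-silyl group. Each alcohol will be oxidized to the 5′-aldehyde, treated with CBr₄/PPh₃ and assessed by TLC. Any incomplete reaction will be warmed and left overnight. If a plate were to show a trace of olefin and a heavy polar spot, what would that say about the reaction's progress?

Calling that plate "incomplete" would mistake lost material for an intermediate. Both unprotected uridines give extremely little olefin and a polar compound that warmth and waiting won't convert, probably through a side reaction at the uracil. Delete the overnight rescue. Start from the 5′-O-DMT, 3′-O-TBDPS nucleosides, benzoylate N3, and only then detritylate, oxidize with IBX and add the dried aldehyde to cold, premixed CBr₄/PPh₃. The benzoyl is the likely rather than proven reason this succeeds, so copy the entire procedure, and plan on about 50–55% over oxidation and olefination.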